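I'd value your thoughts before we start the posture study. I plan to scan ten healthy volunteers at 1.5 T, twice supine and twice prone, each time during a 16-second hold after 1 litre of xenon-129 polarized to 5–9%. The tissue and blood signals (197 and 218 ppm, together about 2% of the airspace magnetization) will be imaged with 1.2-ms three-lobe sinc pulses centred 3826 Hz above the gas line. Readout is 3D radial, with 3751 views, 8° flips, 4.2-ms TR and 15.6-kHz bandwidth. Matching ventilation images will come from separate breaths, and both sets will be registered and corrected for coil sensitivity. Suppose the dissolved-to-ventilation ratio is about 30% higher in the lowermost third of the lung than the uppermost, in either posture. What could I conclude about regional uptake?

The first thing I'd size up is accidental excitation of the gas, since it has about fifty times the dissolved magnetization. A gas flip of only 0.16° would match your dissolved signal. However, your sinc has a bandwidth of roughly 3.3 kHz, so its passband ends about 1.7 kHz from the centre, leaving the gas well into the stopband. Some leakage is plausible, depending on apodization and amplifier fidelity, and a spectrum with the same pulse will measure it.

To explain your result, though, that leakage would have to favour the lower lung in both postures. Gas signal follows ventilation, so it would mostly add a constant to your ratio and flatten the gradient. Being 3.8 kHz off resonance, it would also be smeared by the radial readout. Even contamination of 10–20% would alter a 30% difference by only several points.

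I also considered whether the signal lasts, and what it represents. Your pulses consume dissolved magnetization with a time constant of about 0.4 seconds, while diffusion refills the septa in tens of milliseconds from a largely untouched gas reservoir. The signal therefore persists through the hold, and is mostly destroyed before blood carries it far downstream. Differences in inflation between breaths will add scatter, but are unlikely to produce a consistent gradient that follows gravity.

You could reasonably conclude that uptake per unit of airspace xenon is about 30% greater in the dependent lung. Because the high region switches from posterior when supine to anterior when prone, it reflects gravity, and fixed anatomy or coil shading would not explain it. The likely basis is smaller alveoli and fuller capillaries, giving more tissue and blood per volume of gas. I'd report it as a gravitational gradient in relative xenon uptake, without equating it to perfusion, since your signal combines tissue and blood.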